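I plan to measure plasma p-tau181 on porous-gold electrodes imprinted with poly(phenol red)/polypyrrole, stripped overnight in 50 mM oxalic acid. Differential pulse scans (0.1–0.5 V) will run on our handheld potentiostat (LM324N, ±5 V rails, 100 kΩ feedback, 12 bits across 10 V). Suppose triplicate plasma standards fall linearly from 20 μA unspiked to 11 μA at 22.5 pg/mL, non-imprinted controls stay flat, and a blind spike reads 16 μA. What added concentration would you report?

Stripping the template leaves cavities in the polymer, and protein rebinding in them hinders charge transfer, so the peak current should fall as p-tau181 rises. The potentiostat turns that current into a voltage across the feedback resistor.

My first thought is whether the LM324N has enough headroom, since it cannot swing to its positive rail. With 100 kΩ, 20 μA gives 2.0 V and 11 μA gives 1.1 V. On ±5 V rails it can reach roughly +3.5 V, so those signals fit. The raw pulse currents can exceed the differential peak, but clipping would flatten the high-current end, and your standards stay linear.

As for resolution, 10 V over 4,096 steps is about 2.4 mV, or 24 nA per step. The calibration spans 9 μA, roughly 370 steps, so digitisation is amply fine. The flat non-imprinted controls argue against general fouling as the cause of the decline, and making the standards in plasma accounts for the matrix.

That leaves a simple interpolation. The slope is 9 μA divided by 22.5 pg/mL, or 0.40 μA lost per pg/mL. The blind spike sits 4 μA below unspiked plasma, and 4 divided by 0.40 is 10, comfortably within the calibrated range. Endogenous p-tau181 is already included in the 20 μA baseline.

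I would report 10 pg/mL of added p-tau181, with the uncertainty taken from the scatter of your triplicate calibration.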